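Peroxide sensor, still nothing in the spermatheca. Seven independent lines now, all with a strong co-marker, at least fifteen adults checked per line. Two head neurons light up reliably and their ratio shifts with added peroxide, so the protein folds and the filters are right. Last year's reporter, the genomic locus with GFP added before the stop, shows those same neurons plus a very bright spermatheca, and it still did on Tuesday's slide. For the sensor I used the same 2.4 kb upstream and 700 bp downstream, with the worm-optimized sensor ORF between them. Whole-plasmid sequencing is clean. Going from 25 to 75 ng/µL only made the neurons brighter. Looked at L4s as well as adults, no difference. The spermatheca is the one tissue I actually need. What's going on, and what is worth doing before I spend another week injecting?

Most likely the spermathecal enhancer is inside the gene, probably in an intron. The working reporter has the whole gene body, which you removed when you swapped in the sensor, and synthetic introns don't replace native enhancers. Seven lines and a higher dose that only brightens neurons argue against chance or dosage, so I'd stop injecting this construct on its own.

Less likely, the spermatheca uses an alternative promoter within the gene, or the native protein stabilizes GFP there. I'd proceed in this order:

1. Spend an hour on the locus in WormBase. Look for large early introns, conservation with other Caenorhabditis species, ATAC-seq peaks and alternative first exons.

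2. Amplify all the native introns as short PCR products and purify them. Mix each at 2 to 6 ng/µL with your marker and the sensor cassette, preferably as a linear PCR product, at 50 ng/µL. Injected DNA joins into one array, which can put the enhancers near the promoter without recloning. This works for glb-12 in the somatic gonad but may not for your gene, so start the next two as backups.

3. Take the working genomic reporter and replace GFP with a stop codon, an SL2 trans-splicing region (the usual gpd-2/gpd-3 one) and the sensor. This keeps internal enhancers and promoters without your having to find them, and makes unfused sensor.

4. In parallel, swap the sensor directly for GFP as a fusion. This is closest to what already works and covers protein stabilization, though you'll be measuring peroxide wherever that protein sits.

5. Inject the intron mix first, then if needed both backups in one session at about 25 ng/µL. Score fifteen to twenty marker-positive F1 adults each, beside the old reporter. F1s are mosaic, but a few bright spermathecae give you the answer in three or four days. If the mix or both backups work, you were missing internal sequence. If only the fusion works, suspect protein stability or poor SL2 processing.

If you only need the sensor in the spermatheca and this gene's promoter doesn't matter, I'd go straight to an established driver such as sth-1 or fln-1, with the unc-54 3' UTR. That is also the fallback if all three fail, and it avoids overexpressing your gene.

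Once you have signal, repeat the peroxide test in the spermatheca itself. Subtract background using nontransgenic animals, because nearby gut autofluorescence can distort the ratio, especially with 405 nm excitation.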